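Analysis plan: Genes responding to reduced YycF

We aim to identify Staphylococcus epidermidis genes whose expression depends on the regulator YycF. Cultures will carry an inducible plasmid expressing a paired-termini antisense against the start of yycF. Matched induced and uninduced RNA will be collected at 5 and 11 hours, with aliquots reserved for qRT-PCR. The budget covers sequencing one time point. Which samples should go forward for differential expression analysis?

Selection depends on recognising silenced cultures. A conventional downstream amplicon could exclude them all, since it can stay almost level while binding-site signal falls by around two orders of magnitude.

The selection assay will therefore pair a primer inside the antisense target with one wholly beyond it, a site absent from the antisense and its plasmid. Plasmid-only reactions must be blank, and inducer must not shift the signal in empty-vector cells.

Because laboratories report differing outcomes, we will determine the positional pattern in our own material. A downstream yycF amplicon and one per later operon gene will be tabulated individually. Remaining signal will be 2^(−ΔΔCt), with ΔΔCt = (target Ct − reference Ct) induced − (target Ct − reference Ct) uninduced. Both harvests will be tested, as apparent knockdown can recede within hours.

Both yycF assays will also be run on equal amounts of induced and uninduced RNA combined before cDNA synthesis. Values substantially under the linear mean will indicate interference. The local decrease will not be presented as the amount of RNA or protein lost.

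We will sequence the time point with the larger decrease at the boundary. If interference appears or neither position declines, YycF protein levels will govern the choice.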